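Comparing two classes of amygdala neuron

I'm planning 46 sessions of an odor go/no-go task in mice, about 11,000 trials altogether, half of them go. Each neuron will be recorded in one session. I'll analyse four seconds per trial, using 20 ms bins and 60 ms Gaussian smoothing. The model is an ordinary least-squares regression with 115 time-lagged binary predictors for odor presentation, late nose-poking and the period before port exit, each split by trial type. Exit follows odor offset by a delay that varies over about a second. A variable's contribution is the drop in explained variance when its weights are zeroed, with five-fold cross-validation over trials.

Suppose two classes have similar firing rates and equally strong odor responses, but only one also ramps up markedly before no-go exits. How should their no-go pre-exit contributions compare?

My first question is whether 115 unregularized weights are too many for one neuron. The relevant sample is one session, which is about 240 trials, with 120 of each type. At 200 bins per trial, that gives 48,000 bins, or about 38,000 in each training set. Smoothing makes neighbouring bins dependent, but I still estimate a few thousand effectively independent observations, and each no-go pre-exit weight draws on roughly 96 training trials. Fitting noise should cost at most a few percent of the residual variance across the whole model, and much less for one block of predictors. Because scoring uses held-out trials, it won't systematically reward a nonexistent ramp. With similar firing rates, the two classes should also pay similar penalties, so I can't see this hiding a marked difference.

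I then wonder whether the odor or late-poking predictors could trade weight with the pre-exit ones. Zeroing weights without refitting can exaggerate a contribution when overlapping predictors have large, cancelling weights. That would be serious if exit came at a nearly fixed delay after the odor. Here the delay varies over about a second, far more than the 60 ms smoothing, so the regression can distinguish activity that follows the odor from activity that precedes exit. Some sharing with late poking may remain, which affects the exact value, but it is unlikely to give a flat neuron the same contribution as a strongly ramping one. Equal odor responses also give neither class an advantage.

I expect the ramping class to show a clearly larger no-go pre-exit contribution, with the other class near zero and occasionally slightly negative after cross-validation. The absolute drop may be modest, since the ramp occupies a short part of only half the trials, but the planned analysis should recover the difference.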